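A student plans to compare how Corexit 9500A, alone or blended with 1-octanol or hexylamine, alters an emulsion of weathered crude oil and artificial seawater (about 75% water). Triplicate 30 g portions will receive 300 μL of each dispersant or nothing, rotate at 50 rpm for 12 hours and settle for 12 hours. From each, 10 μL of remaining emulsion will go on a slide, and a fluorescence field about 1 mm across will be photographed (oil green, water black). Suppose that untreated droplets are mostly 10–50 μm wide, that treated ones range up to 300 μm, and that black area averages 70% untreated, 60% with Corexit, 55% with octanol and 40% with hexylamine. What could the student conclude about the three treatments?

Reading composition from one micrograph works for fine, uniform emulsions, where a field holds hundreds of droplets and resembles any other field. Your untreated emulsion fits that description, and its 70% black area sits reassuringly near its 75% water content.

The treated samples lose that property. A 300 μm droplet covers about 7% of a 1 mm square field, so one such droplet outweighs the gap between Corexit and the octanol blend. Partly broken emulsions are also patchy, with oil-rich regions beside clusters of water. As a rough estimate, moving the field could change black area by 10–15 points, leaving a difference between triplicate means with a standard error of around 10 points. That swamps the 5-point gap and makes hexylamine's 15–20 point advantage only suggestive.

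The method also assumes that the slide represents the vessel. A narrow tip can exclude or break large drops, a coverslip flattens them, and water that has already separated is never sampled. These effects grow as the emulsion coarsens, so they won't cancel between treatments.

You could conclude that the treatments coarsen the emulsion, consistent with coalescence, since such large droplets are scarce without treatment. You couldn't reliably rank the three or read those percentages as water remaining, although hexylamine is the one to follow up. To rank them, measure separated water volume and the water content of the whole remaining layer, for example by Karl Fischer titration after homogenising it. For droplet sizes, use wide-bore tips, a spacer and tiled images from several depths in each vessel.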